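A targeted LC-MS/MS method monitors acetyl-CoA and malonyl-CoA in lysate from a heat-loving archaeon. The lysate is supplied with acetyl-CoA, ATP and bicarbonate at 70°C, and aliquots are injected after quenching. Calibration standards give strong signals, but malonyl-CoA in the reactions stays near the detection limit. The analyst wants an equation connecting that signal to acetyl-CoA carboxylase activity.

Let malonyl-CoA, T, form at rate v and hydrolyze with constant k. Then dT/dt = v − kT, so T plateaus at v/k. Fast hydrolysis in hot lysate keeps this tiny, even without downstream metabolism. Free malonate, equal to vt − T, keeps growing, but acyl-CoA transitions miss it.

Therefore, supply [¹³C]bicarbonate and look first for [¹³C]malonate. Avoid hot acid, dry the samples, and silylate for GC-MS. Correct for natural isotopes and require a rise dependent on ATP and acetyl-CoA. This extrapolates from methylmalonate, so verify that spiked malonyl-CoA yields malonate.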